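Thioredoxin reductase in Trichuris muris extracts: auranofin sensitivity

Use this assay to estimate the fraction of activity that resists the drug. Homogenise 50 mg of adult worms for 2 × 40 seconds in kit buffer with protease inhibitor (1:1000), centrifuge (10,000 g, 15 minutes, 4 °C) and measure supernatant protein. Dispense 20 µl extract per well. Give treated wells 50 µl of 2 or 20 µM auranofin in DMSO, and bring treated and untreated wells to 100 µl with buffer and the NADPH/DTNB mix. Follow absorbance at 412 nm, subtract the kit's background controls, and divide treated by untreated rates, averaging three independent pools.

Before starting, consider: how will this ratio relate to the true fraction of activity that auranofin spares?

The ratio will probably underestimate the fraction that auranofin spares, perhaps severely. DMSO at around 1% is usually tolerated, but 50 µl in a 100 µl well is 50%, and the untreated wells contain none. That much solvent is likely to impair the enzyme by itself, and it can also precipitate protein and alter the DTNB signal. Background subtraction cannot restore lost activity, so solvent inhibition will be counted as drug inhibition in all three pools.

Instead, add 1 µl of 0.1 or 1 mM auranofin, giving the same final 1 or 10 µM in 1% DMSO. Divide the treated rates by those of wells containing 1% DMSO without drug.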